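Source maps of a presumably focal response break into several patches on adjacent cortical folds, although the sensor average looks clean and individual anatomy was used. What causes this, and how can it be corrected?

The likeliest cause is ordinary inverse spread combined with a fixed orientation constraint. Nearby sulcal walls with parallel surfaces produce almost identical fields, so the estimate lands on each and skips the differently oriented cortex between them.

To check, simulate one focal source at the suspected site and pass it through your inverse. Similar patches mean you've reached the method's resolution. Signed maps that flip polarity across opposing walls, with matching time courses, point the same way.

1. Relax the orientation constraint. Use a loose value of about 0.2 with cortical patch normals and plot the magnitude, trying free orientation if necessary. This usually merges the patches, though it doesn't add resolution.
2. Check coregistration if the simulation looks much tidier than the data. A few millimetres can favour the wrong wall, so refit the head shape and inspect the surfaces against the MRI.
3. Check threshold and regularisation. A high threshold cuts one broad blob into islands, while too little regularisation adds speckle. An assumed SNR of 3 is usual for averages.

If you need a single location, fit a dipole on the rising flank or use a sparse mixed-norm estimate, remembering that either can pick the wrong wall. Patches with reproducibly different latencies, or a structured dipole residual, suggest there really is a second source.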